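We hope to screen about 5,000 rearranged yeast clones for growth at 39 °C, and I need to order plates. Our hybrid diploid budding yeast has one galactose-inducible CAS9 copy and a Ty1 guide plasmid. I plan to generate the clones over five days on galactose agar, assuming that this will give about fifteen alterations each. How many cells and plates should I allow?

Survivors of Ty1 cutting in this kind of hybrid average about three alterations whether induction lasts hours or days. Budget for three per clone, or roughly 15,000 events across your library, not all of them distinct.

The schedule determines how many cells you need. Galactose agar lets roughly one in a thousand grow, mostly cells that have lost CAS9, so 5,000 colonies would take around five million cells. Most cells survive a short induction, so about 10,000 should suffice.

Give the culture 2 or 4 hours in liquid 2% galactose, count it, and spread about 250 cells on each of 40 glucose plates. Let colonies form at the normal temperature, then replicate them for growth at 39 °C. Include uninduced cells carrying the guide to show baseline heat tolerance. For promising clones, you can isolate derivatives without the guide plasmid, retest them and sequence them.

Order about 100 glucose plates to cover the masters, replicas and controls, and make the library with the short induction.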